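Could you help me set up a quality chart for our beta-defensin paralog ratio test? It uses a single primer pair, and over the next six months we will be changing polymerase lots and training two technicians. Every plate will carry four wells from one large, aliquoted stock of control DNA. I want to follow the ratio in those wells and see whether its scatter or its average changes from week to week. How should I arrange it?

Your present assay will do the job. One primer pair can miss a copy that carries a primer-site variant, which matters when you need someone's exact count. You are comparing one DNA stock with itself, so any missed copy would be missing on every plate and could neither create nor hide drift.

Collect baseline runs, calculate the mean and standard deviation, and set your usual control limits. Plot each plate's unrounded mean ratio and the spread of its four wells, marking lot and operator changes. Investigate any plate outside the limits.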